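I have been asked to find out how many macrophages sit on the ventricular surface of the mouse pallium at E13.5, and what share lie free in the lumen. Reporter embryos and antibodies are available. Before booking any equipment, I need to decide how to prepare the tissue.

My habit would be cryosections on slides, but here they give low counts and misplace cells. In life, almost all of these macrophages rest on the surface, so my luminal share would mislead. I need the combination that preserves both number and location. That means fixing whole embryos overnight in 4% paraformaldehyde at 4°C, cutting 500 µm vibratome slices in 1% agarose, and sealing each slice in more 1% agarose before immunostaining it through the gel. I will book the vibratome and the confocal.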